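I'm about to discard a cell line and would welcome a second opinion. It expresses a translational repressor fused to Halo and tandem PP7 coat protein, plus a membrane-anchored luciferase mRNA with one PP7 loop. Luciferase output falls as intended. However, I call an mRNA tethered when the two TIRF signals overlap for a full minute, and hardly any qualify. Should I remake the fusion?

Keep the line and change the scoring. Even with nanomolar affinity, the coat protein typically leaves a loop after three or four seconds and is later replaced, so working reporters will fail your test. Label with about 100 nM ligand, image every 2 s for 5 min, and accept any mRNA with at least one 8 s overlap. Expect roughly half to qualify, and include a loop-free control. Your fusion's dwell may differ, so measure it separately with about 1 nM ligand and frames 0.3 s apart, without the 8 s cutoff.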